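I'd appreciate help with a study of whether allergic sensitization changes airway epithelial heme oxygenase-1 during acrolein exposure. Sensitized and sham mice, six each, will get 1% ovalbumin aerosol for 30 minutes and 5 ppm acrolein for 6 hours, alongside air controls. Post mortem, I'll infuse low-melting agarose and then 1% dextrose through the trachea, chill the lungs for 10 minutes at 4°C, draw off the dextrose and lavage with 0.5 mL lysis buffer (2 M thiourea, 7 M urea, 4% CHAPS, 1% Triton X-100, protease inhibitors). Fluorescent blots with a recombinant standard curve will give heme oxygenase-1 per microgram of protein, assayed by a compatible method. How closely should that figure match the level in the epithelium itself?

The match depends on which cells the buffer reaches. In an unprotected lung, this mixture would also dissolve alveolar tissue and macrophages, which can be rich in heme oxygenase-1. Your infusion order deals with that. The dextrose pushes the agarose into the alveoli, chilling sets it there, and withdrawing the dextrose reopens only the conducting airways, while removing some mucus and loose cells.

The buffer then meets a lining about one cell thick, which urea, thiourea and detergents dissolve quickly, while the basement membrane slows access to deeper tissue. To shift the result much, other cells would have to supply a substantial share of the recovered enzyme or protein, which is unlikely with a brief lavage. Incomplete recovery mainly costs yield, since you normalize to protein.

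Your figure should therefore closely match the epithelial level, averaged over the conducting airways sampled and within ordinary quantitative blot error (roughly 10 to 20%), and is suitable for comparing sensitized and sham mice.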